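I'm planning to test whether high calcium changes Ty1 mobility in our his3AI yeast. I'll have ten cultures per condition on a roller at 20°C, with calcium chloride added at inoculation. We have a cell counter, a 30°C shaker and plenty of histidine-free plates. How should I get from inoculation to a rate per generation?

You'll be inferring events from their carriers' share of a growing population, and that share shifts whenever one type outmultiplies another. Hamster cell stocks that lack a surface sugar, for instance, can be overrun by sugar-producing cells of unknown origin, hiding a real difference from the parent line.

Your His+ cells are the ones that lose ground, probably because Ty1 activity impairs fitness. Late sampling could hide your difference too: calcium's strong suppression in growing cultures can be missing in stationary ones.

The His+ fraction slips with doublings during regrowth, even at 30°C, and waiting for early stationary phase can cut apparent rates about sixfold. Start at 5,000 cells/mL and harvest each condition in mid-exponential phase, near 10⁷, after about eleven doublings. Plate immediately on selective and rich media, and report apparent rates with the phase and doublings.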